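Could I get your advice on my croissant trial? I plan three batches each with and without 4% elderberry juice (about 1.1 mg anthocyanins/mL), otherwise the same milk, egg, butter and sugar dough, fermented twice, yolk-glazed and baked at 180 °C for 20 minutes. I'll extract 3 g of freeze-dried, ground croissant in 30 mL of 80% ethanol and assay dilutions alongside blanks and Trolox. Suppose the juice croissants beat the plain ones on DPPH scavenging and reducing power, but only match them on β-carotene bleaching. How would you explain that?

An elderberry anthocyanin first passes from acidic juice into mildly acidic dough, where it shifts largely into colourless forms and can bind milk, egg and wheat proteins. Some is lost during the two fermentations, and more in the crust, but the moist crumb stays at or below about 100 °C, so partial survival is likely. Freeze-drying should cost little more. The recipe supplies roughly 45 µg per gram of dough, or about 5–6 µg/mL of extract before losses. That is modest, but other juice phenolics and phenolic breakdown products also donate electrons, making a measurable gain plausible.

The molecule reaches the extract alongside Maillard products, which also reduce DPPH and ferric iron. Could these be mistaken for juice activity? Both doughs have the same milk, egg, sugar, glaze and bake, so only extra browning caused by the juice would count. The juice adds roughly a few tenths of a percent of sugar to an already sweet dough, its acidity tends to slow browning, and large melanoidins extract poorly in 80% ethanol. Browning should therefore mostly raise the shared baseline.

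In the DPPH and reducing power assays, the surviving phenolic meets its oxidant directly in solution and reacts readily. In the β-carotene assay, it enters an emulsion and stays mainly in the water, while linoleic acid radicals attack carotene in the lipid phase. Protection there depends more on tocopherols and other fat-soluble antioxidants from butter, yolk and flour, which both croissants contain equally.

The best explanation is that the juice adds mainly polar antioxidants, which increase scavenging and reducing capacity but add too little protection in the lipid phase to exceed the dough's own. Provided the bleaching values match across dilutions within the assay's responsive range, the three results are consistent. They support greater extractable antioxidant capacity after baking, without demonstrating better protection against fat oxidation.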